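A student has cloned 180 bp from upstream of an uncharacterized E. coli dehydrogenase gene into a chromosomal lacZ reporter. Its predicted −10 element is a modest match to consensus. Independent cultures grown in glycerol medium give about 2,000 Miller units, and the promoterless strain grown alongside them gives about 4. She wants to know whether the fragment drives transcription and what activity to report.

Write the fusion's reading as P + B, promoter output plus the fragment's own background. Subtracting the promoterless reading E gives P + (B − E). Because inserted DNA can lower background, that error can cancel a promoter when readings lie within a few-fold of E. One must then measure B using the same fragment with its −10 elements inactivated.

Here the signal is 500 times E, so a shift of a few units is negligible. Ordinary subtraction is right. She should report an active fragment giving about 2,000 units.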